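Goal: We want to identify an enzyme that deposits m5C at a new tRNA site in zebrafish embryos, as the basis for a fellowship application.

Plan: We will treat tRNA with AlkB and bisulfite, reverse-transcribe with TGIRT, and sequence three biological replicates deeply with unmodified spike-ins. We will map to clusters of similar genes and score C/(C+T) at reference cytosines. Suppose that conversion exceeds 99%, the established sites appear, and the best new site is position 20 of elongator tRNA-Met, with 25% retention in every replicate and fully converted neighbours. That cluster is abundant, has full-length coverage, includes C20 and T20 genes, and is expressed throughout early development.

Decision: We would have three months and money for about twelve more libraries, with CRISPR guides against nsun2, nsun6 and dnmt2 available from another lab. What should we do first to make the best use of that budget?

Our evidence is that a quarter of the reads show C at position 20, which does not yet tell us that the base is m5C. Conversion above 99% argues against a general chemical failure, and fully converted neighbours make protection by local structure unlikely. Abundance and replication rule out sampling noise, but a systematic artefact would reproduce just as well.

The mixed cluster deserves a closer look. Ordinary U20 transcripts read as T, so they would only dilute a real signal. However, position 20 lies in the D loop, where uridines often become dihydrouridine or acp3U. AlkB does not remove these, and TGIRT can misread a modified uridine, especially the bulky acp3U, sometimes giving C. Because we score the cluster against a reference cytosine, those errors would count as methylation. The C20 transcripts offer another risk, since m3C can resist conversion and may survive incomplete AlkB treatment. Neither our unmodified spike-ins nor recovery of established sites tests these possibilities.

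Going straight to the three knockouts is tempting because the guides are free, but it could use all twelve libraries once controls are included. If the signal is not m5C, we would expect three negative results, which we could not readily distinguish from maternal enzyme, incomplete editing or a fourth methyltransferase. We think that risk is substantial, although we cannot yet say which explanation is right.

We should therefore first establish what produces the C, spending four libraries on two RNA preparations, each with and without AlkB and all without bisulfite. Using linked sequence differences, we would assign these reads and our existing ones to C20 or T20 genes without relying on position 20 itself. C calls on T20 transcripts without bisulfite would point to a misread uridine, while an AlkB-sensitive error signature on C20 transcripts would point to m3C. Clean C20 reads with retention confined to those transcripts would support m5C and justify using the remaining eight libraries on knockouts.

Our one precaution is that, if the genes cannot be distinguished, we should treat the site as unresolved and keep the fellowship from depending on it until we have independent chemical identification.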